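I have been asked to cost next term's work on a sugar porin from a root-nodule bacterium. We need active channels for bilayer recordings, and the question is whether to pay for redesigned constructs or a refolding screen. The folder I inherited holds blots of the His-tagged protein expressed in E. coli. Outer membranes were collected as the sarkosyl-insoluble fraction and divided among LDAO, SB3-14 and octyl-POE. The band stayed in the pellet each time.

Both purchases assume misfolding, which these blots cannot establish. Every sample met sarkosyl first, and that can strand an otherwise extractable porin. The evidence for this is narrow, so I will check it on ours. I will extract fresh total membranes with 5% Elugent or 1% SB3-14, with and without pretreatment, and blot equivalent amounts of all fractions, wash included. If skipping sarkosyl releases it, I will purify it and assess folding before spending anything. I must also test any tag cleavage, since SB3-14 can inactivate TEV protease.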